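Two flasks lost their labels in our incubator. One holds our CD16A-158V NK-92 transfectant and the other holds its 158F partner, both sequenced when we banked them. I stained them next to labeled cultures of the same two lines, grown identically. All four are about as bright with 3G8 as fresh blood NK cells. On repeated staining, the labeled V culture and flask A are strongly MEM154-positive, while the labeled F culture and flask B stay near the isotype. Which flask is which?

Anyone's first thought would be to match each flask to the labeled culture it resembles, making A the V line and B the F line. With your data, that is correct.

This reasoning breaks down for dim NK-92 transfectants. They can express V and show an obvious 3G8 peak while giving hardly any MEM154 signal, probably because they have much less surface CD16A than primary cells. Successful donor typing would offer no reassurance there, and you would need to sequence.

Your lines reach primary-cell brightness, so that shortage is absent. Your verified cultures also show directly that MEM154 distinguishes the variants in this host at this expression level.

To document the match, calculate antibody geometric mean over isotype geometric mean for both clones in all four cultures. Note that the 3G8 values are comparable and that each flask falls with the same MEM154 reference on every repeat. Then relabel the flasks, citing the banked sequences for the variants and the staining for the match. Recheck the reference separation if expression later falls.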